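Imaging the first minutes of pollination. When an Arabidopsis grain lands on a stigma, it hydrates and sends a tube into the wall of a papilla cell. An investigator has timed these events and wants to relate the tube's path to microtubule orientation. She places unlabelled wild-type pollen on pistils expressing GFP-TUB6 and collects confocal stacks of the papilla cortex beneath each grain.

Such images form when fluorescent tubulin joins microtubules and makes them brighter than the surrounding cytoplasm. Inside pollen grains that contrast is largely missing, and a LAT52-driven, tagged MAP4 microtubule-binding domain is preferred. Here, however, the fluorescence comes from papillae, which are somatic cells, where tagged tubulin normally works. Keep GFP-TUB6. Project the cortical slices, measure filament angles relative to the papilla's long axis, and compare these with the tube's path. Because laboratories report mixed results with markers, confirm that unpollinated papillae show clear filaments in your own material.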